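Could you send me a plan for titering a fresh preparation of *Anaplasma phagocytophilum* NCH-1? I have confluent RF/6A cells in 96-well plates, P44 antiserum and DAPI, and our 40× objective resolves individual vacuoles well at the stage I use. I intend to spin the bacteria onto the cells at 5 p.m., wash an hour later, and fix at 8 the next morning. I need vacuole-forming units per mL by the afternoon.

Your schedule works as it stands. Vacuole counts fall short when these cultures run past about 18 h, because primary vacuoles start to empty and the released bacteria seed small secondary ones. A count at 24 to 26 h therefore needs chloramphenicol from 16 h. You will fix at 15 h, before release begins, so go ahead in ordinary antibiotic-free medium.

1. Have the plate and dilution tubes ready, then sonicate the preparation briefly to disperse it. Use it straight away, since free bacteria lose about half their infectivity in an hour in medium at 37°C.
2. Make two matching series of twofold dilutions. At 5 p.m., put 100 µL of each dilution on the confluent cells.
3. Centrifuge the plate at 1,000 × g for 3 min, and give it 1 h at 37°C in 5% CO₂.
4. Rinse the wells twice with warm Hanks solution, replace the medium, and return the plate to the incubator overnight.
5. At 8 a.m., fix for 10 min in ice-cold methanol. Stain with your P44 antiserum and DAPI.
6. Find wells with fewer than 50 vacuoles per 40× field. Count those positive for both stains, and average four fields for each dilution.
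7. Keep the dilutions over which the count halves from one step to the next. Vacuoles do not fuse with each other, so each represents one unit.

Then calculate the titer for each dilution you kept:

Vacuole-forming units/mL = mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ 0.1 mL.

Use the same units for both areas, and enter the fold dilution as a whole number, such as 64 for a 1:64 dilution. Average the values from your two series and report that as the titer of the preparation.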